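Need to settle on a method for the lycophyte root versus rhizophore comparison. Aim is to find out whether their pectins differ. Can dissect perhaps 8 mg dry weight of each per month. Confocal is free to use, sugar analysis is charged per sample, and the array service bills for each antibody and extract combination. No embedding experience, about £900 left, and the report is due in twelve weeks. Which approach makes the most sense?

I would use hand-spotted dot blots as the main comparison, then confocal labelling of hand sections to locate any difference. Blots need little tissue, distinguish pectin epitopes and avoid both array charges and learning resin embedding against a deadline. Include a strong alkali extraction: rhizophores mean Selaginella, whose pectin epitopes come out mainly in NaOH, so CDTA blots could be nearly blank for both organs. This may vary between species, so check both extracts on spare material.

Start with LM19 for largely unesterified homogalacturonan, LM20 for methyl-esterified homogalacturonan, LM5 for galactan and LM6 for arabinan. JIM5, if you can borrow it, also detects Selaginella homogalacturonan after NaOH. You will also need enzyme-linked and fluorescent anti-rat secondaries. Get prices now and ask neighbouring labs for aliquots, since these could take most of your budget. If money is tight, drop LM6 first.

Collect the first month's material as three independent pools per organ, about 2 to 3 mg each, matching plants and distance from the tip. Practise on spare shoots meanwhile. Prepare alcohol-insoluble residue in a single tube to limit losses, then extract with 50 mM CDTA followed by 4 M NaOH containing 0.1% sodium borohydride, using about 100 µl per mg. Spot 1 µl in duplicate at three dilutions, with a pectin standard and a no-primary control. NaOH removes methyl esters and CDTA may release little, so judge esterification mainly from LM19 and LM20 on sections.

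For imaging, fix a few fresh pieces in 4% formaldehyde and cut them with a razor blade. Supporting them in 5% agarose makes thin roots much easier to handle. Use identical confocal settings for both organs and include unlabelled sections to check autofluorescence. Aim for first blots by week five and a repeat with the second harvest by week nine, imaging in between and leaving three weeks to write.

Sugar analysis is worth any remaining money if you need evidence of a compositional difference, provided it includes galacturonic acid, but it will not normally show esterification. Submit unextracted wall, since much pectin can resist both solvents. The array service is the better choice if its quote beats buying antibodies: six samples, two extracts and four antibodies make 48 combinations. To trim that, prioritise NaOH for every antibody except LM20. If your extracts prove too weak, make the sections your main result, as they need only a few pieces of each organ.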